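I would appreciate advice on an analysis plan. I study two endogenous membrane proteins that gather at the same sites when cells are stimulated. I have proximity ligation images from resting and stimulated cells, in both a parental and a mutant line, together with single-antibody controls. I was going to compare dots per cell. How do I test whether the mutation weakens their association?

First find out how stimulation shows up in your parental cells. When proteins cluster, as STIM1 and Orai1 do after store depletion, dots may become larger, more numerous or both. An unchanged count can therefore conceal a response. Findings are mixed across labs, with no tested explanation, so yours needs its own check.

1. Use unsaturated images of samples processed together with matching amplification times.
2. Draw cell boundaries independently of the dots and remove background.
3. Apply a single threshold per experiment, based on the single-antibody controls and low enough to keep resting dots.
4. Run Fiji's Analyze Particles, excluding tiny noise but leaving large or irregular objects intact.
5. Collect count, total area and integrated intensity. For cells with dots, divide total area by count to get mean size.
6. Name as primary the measure that most dependably separates resting from stimulated parental cells.
7. Only then compare the stimulation response between lines, across independent repeats.

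Trust the result more if size and intensity agree, small threshold changes leave it standing, and a functional assay supports it.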